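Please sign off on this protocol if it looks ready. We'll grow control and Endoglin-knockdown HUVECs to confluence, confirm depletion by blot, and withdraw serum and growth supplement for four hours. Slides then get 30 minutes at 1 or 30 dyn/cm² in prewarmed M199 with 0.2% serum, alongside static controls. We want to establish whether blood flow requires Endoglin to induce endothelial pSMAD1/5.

The step that quiets your baseline also removes something the response runs on. Whenever an assay rations a ligand, a protein that helps retrieve it can seem more necessary than it normally is. Withdrawing serum takes away BMP9 and BMP10, probably leaving ALK1 unusually reliant on Endoglin. You would see blunted induction and report a requirement that the experiment cannot establish for cells in blood.

I'd revise it first. The defect seen in 0.2% serum is not detectable after 30 minutes in 20%, and after 24 hours in 20% the knockdown cells exceed controls in pSMAD1/5.

For the main experiment, keep every slide in M199 with 20% fetal calf serum, growth supplement and heparin, with no withdrawal step. Lots differ, so check whether extra BMP9 still increases the signal. Harvest at both 30 minutes and 24 hours, ramping gradually into the long high-shear run. Retain your starved slides as a secondary arm, and add BMP9 back to some of them, which should erase the defect if ligand shortage explains it.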